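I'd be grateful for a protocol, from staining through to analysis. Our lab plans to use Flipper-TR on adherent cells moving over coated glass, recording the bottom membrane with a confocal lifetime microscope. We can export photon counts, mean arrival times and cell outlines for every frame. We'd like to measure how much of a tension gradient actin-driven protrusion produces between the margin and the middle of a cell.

Images like these contain two patterns of very different length. A high-lifetime rim covers the outer 1–2 µm, even at retracting edges and after actin arrest. The protrusion-driven gradient reaches more than 10 µm inward from the front. A margin-minus-middle value combines them, so it can overstate the gradient or report one that is absent.

1. Incubate cells for at least 10 minutes with 1 µM probe in medium without serum.
2. Image at 37 °C. Excite at 485 nm and 20 MHz, and collect 10–50 photons per pixel through a 600/50 nm filter. Illumination can arrest protrusion, so acquire one frame every 10 minutes.
3. Label edge segments as protruding or retracting, with 0.2 µm/min as the threshold.
4. For each class, plot lifetime against distance from the edge. Combine pixels as Σ(nτ)/Σn, where n is the count and τ the mean arrival time.

Comparing those two plots is the decisive step.

- If no rim appears, retain the edge pixels.
- If both have rims and only the protruding profile keeps descending, measure beyond the rim. Try a linear fit first, from 2–3 µm to 10–12 µm inward. This window has not been tested, so adapt it to where your rim ends and your decline levels out. In polarized cells, you can instead compare front and rear 60° sectors, each 10 µm deep and chosen by cell shape, provided their rims are similar enough to cancel.
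- If both keep descending, as they may in slower cells, try an arrested reference. Apply 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide for 30 minutes, and compare those cells' profiles with the untreated ones.
- If you cannot make the comparison, give separate values for the outer 3 µm and the interior.

Base your estimate of the protrusion effect on the long inward decline.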